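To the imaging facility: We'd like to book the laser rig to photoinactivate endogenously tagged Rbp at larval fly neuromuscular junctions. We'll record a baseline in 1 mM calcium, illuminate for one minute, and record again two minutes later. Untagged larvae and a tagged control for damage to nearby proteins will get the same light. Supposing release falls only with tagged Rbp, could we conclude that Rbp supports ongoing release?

Thanks for the details. You'd be disabling one part of a machine and assigning it the whole effect, which misleads whenever other parts dwindle along with it. Chronic Rbp RNAi has that problem: unc-13 mRNA drops by about half, and cac and Rim fall too. Those experiments need partner measurements as primary readouts, or Rbp may be blamed for the others' absence.

That route takes time, however. Transcripts must fall and existing protein must turn over. Your larvae develop with Rbp working, and you finish about three minutes after the light comes on. Direct light damage is a separate matter, which your controls address.

So yes, that result would be good evidence that Rbp supports ongoing release. Compare each junction with its own baseline as planned. You needn't add an expression panel.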